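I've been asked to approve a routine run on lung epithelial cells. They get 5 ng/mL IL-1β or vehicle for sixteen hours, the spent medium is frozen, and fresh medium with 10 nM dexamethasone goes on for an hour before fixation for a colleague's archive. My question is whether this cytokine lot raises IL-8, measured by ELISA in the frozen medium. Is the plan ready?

I see a stimulus being withdrawn ahead of a challenge, which can conceal any effect that needs ongoing stimulation. That happens with nuclear glucocorticoid receptor in these cells. Overnight IL-1β lowers it by about 30% if the cytokine stays through the steroid hour, but leaves no clear deficit after washout.

To mislead me, though, the withdrawal would have to come before my sample is taken. My IL-8 accumulates while IL-1β is present, and is out of the well before the steroid goes in. The cells may well regain their normal receptor response afterwards, but that cannot change what is in the tube.

The plan is ready. I'll collect at sixteen hours, compare cytokine and vehicle samples against the usual standard curve, and leave the medium change as written.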